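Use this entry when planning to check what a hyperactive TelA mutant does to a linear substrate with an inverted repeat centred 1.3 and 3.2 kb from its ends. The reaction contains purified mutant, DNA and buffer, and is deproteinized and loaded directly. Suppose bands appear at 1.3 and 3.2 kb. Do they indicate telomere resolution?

Read these bands as ordinary resolution products, with the usual checks. Single arms can also come from T7 endonuclease I cutting junctions that such mutants make at inverted repeats, but this reaction contains no such nuclease.

1. Run substrate without TelA, to show that the fragments require the protein.
2. Compare their sizes with the map, because resolution splits the DNA at the site.
3. Check the ends on an alkaline gel, where a hairpin fragment runs as a strand of twice its duplex length.

If these agree, record the mutant as performing telomere resolution.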